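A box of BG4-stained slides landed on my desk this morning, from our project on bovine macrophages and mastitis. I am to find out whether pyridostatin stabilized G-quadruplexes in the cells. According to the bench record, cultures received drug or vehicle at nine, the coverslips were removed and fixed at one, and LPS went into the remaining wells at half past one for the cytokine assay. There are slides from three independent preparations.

I'll compare the drug and vehicle slides just as they are. LPS can erase pyridostatin's BG4 increase when macrophages receive it beforehand or simultaneously, but these coverslips were fixed half an hour before any was added. It cannot have affected them, so I need no new cultures.

For each preparation, I'll measure nuclear intensities and divide the drug average by the vehicle average. Consistent ratios above one will support stabilization at the time of fixation. If they sit around one, I'll report that no increase was detected.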